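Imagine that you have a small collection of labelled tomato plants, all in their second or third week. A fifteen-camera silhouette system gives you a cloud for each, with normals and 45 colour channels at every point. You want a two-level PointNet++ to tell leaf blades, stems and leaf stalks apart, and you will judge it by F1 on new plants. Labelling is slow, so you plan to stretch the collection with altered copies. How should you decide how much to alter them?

Put coordinate noise of 4-11% of plant height into your search, and let validation F1 choose the level. Centre every cloud, rescale its height to run from zero to one, and give each coordinate of each training point its own Gaussian displacement. Compare no noise with standard deviations of 0.005, every hundredth from 0.01 to 0.09, and 0.11. Average five runs apiece, scoring stems on validation plants that are separate from your test plants.

Now, your instinct will be to plot the copies and keep those that still resemble tomatoes. By 5%, you cannot make out most organs from position alone, so you would retreat to 1% or less. At that level, the noise does almost nothing. The heavy settings you threw away lift stem and leaf stalk F1 by about 0.15 over no augmentation.

Why? They largely prevent overfitting in these clouds. Whether they do so by steering the network towards colour or simply by stopping it memorising fixed points is unsettled. You select the same way in either case, so begin at 0.08 and keep the setting with the best mean validation score.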